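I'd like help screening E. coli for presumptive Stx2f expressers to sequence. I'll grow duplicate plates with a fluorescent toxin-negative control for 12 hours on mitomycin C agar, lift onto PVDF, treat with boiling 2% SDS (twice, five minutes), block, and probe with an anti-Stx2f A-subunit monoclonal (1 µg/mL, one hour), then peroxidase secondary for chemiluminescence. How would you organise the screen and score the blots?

Let's imagine our negative control stays blank but a picked colony turns out to make Stx2a. That control cannot reveal cross-reaction. However, the A subunits are only roughly 70% identical, so a monoclonal can readily distinguish them, though this depends on its epitope. Since we are sequencing presumptive hits, cross-reaction would cost extra sequencing without causing a final misidentification. One Stx2a-only strain would check it.

We could also get an entirely blank screen through failed induction or an epitope destroyed by boiling SDS. An antibody that recognises the A subunit on Western blots should cope, and a known Stx2f producer on each membrane would expose either failure.

So we can run the screen as planned. We grid isolates identically on the duplicate plates with both controls, keep a drug-free master because induction kills producing cells, and mark the orientation. We photograph growth and fluorescence before lifting, then overlay an unsaturated blot image. We score a colony as presumptive positive when its signal clearly exceeds the fluorescent negative colonies on both blots, and as negative when it grew but matches them. Discordant spots and poor growers get repeated. Finally, we pick positives from the master, streak to purity, retest and sequence.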